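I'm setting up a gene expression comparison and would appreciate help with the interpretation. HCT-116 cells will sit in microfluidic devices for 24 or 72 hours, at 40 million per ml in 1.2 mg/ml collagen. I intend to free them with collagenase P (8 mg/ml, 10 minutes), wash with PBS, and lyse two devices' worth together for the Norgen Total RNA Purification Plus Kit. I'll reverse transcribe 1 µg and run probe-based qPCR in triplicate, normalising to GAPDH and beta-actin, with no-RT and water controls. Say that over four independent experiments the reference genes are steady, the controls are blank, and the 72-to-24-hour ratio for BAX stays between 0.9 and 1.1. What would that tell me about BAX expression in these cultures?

A flat ratio is informative only if the preparation could have revealed a difference. One possible obstacle is carryover of collagenase and digested collagen, since 8 mg/ml is a substantial protein load. However, the PBS wash removes most soluble material, chaotropic lysis denatures the remaining enzyme, and the column washes remove residual protein. To conceal a real change, any surviving inhibitor would have to affect BAX differently from both reference genes, differ between time points, and cancel the change in all four experiments. With steady references from equal RNA input, that is very unlikely.

The digestion could also alter expression before lysis. Ten minutes is enough to begin inducing immediate early genes such as FOS, but BAX mRNA generally rises and decays over hours. Erasing an existing difference would require much faster turnover, and both time points receive the same treatment.

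The more relevant limit is which cells contribute RNA. At 40 million cells per ml, oxygen and nutrient gradients are plausible, depending on device geometry, and dead cells may be lost during washing or yield little intact RNA. The measurement therefore averages over recovered, mostly viable cells. A doubling in 5% of them would raise the overall value by only 5% and go unnoticed, whereas a doubling in half would give a ratio of about 1.5. This limits claims about small regions without undermining the bulk comparison.

The result would show that average BAX mRNA, relative to GAPDH and beta-actin, is essentially unchanged between 24 and 72 hours in the recovered cells, with any difference probably no larger than about 10 to 20%. It would not exclude a change before 24 hours or a transient one between samples. Nor would it show that apoptosis is unchanged, because BAX acts largely through protein activation and movement to mitochondria, which need no increase in transcript.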